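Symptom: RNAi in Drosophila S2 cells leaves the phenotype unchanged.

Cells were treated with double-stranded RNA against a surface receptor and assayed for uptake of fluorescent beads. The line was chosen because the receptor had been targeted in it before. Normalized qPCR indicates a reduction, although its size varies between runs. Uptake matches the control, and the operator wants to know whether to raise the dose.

Possible cause: The cells may have almost no receptor to lose. Normalization assigns the control a value of one regardless of abundance, so noise near the detection limit can resemble silencing.

Diagnosis: Establish the baseline before adjusting the dose.

1. Gather untreated S2 samples from several unrelated RNA-seq projects.
2. Express the receptor as 1,000,000 × its value / the protein-coding total. Confirm that modestly expressed genes such as Tbp are well detected.
3. Regard repeated values below one part per million as probable absence, even against a published knockdown.
4. Examine raw Cts from your untreated stock, using intron-spanning primers with positive, no-reverse-transcriptase and no-template controls. Values in the mid-thirties, or at least five cycles after Tbp, are suspect. These rough limits may shift in fly cells, so compare with tissue known to express the receptor.
5. Check protein with a validated antibody.

Remedy: Resume RNAi only in cells that clearly express the receptor under assay conditions. If your stock does, investigate delivery and protein loss. Otherwise, change lines.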